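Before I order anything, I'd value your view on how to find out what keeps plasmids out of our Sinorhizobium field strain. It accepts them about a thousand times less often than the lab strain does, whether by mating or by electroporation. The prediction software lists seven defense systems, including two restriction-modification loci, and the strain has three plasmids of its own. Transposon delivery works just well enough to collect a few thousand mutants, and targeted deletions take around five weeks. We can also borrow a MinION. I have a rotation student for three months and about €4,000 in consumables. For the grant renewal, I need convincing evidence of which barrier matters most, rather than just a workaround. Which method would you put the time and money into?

I'd select permissive transposon mutants, because that tests predicted and unsuspected barriers together.

1. Start with a MinION run on native DNA to close the genome, identify methylation motifs and check for incompatible resident replicons.
2. Collect several thousand mutants in independent pools and mate in your plasmid. A fully permissive mutant should be enriched about a thousandfold.
3. Enrich again with a compatible, differently marked plasmid, then map insertions, looking for independent hits in one locus.
4. Start deleting the top two candidates by week six. Transfer frequencies for parent, deletion, complemented and lab strains provide your renewal evidence.

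A library this small will miss genes, and overlapping barriers may hide hits, so start both restriction deletions immediately as insurance. Remove only the endonuclease genes, since losing a methyltransferase might switch on a methylation-dependent nuclease and mask the gain. If nothing enriches, compare matched plasmids with and without the methylated motifs.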